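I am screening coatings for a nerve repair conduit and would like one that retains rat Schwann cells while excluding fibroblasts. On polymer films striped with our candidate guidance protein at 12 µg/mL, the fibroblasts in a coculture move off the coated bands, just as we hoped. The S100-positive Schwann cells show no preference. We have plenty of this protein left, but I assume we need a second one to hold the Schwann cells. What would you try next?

Try the same protein at 60 µg/mL or more before buying another. Retaining cells can take a heavier coating than repelling them, so the fibroblasts cannot tell you whether the Schwann cells received enough. Run 12 µg/mL in parallel, with an inactive control protein matched to each dose. For each cell type, divide the density on the bands by the sum of the densities on and off them. If only the active coating lifts Schwann cells above 0.5, film them to check stopping. Fivefold is an unproven starting point for your polymer.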